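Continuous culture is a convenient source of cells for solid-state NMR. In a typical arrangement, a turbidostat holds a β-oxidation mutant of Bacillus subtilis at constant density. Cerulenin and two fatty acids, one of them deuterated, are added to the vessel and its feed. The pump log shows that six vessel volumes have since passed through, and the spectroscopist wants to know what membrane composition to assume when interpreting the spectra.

An answer taken from the pump log could assign the spectra to a two-component membrane that still contains native chains. At constant density, the inherited fraction after V vessel volumes is e^(-V), or about 0.25% after six. Like serial dilution, this expression describes washout and ignores any continuing production.

Six volumes amount to roughly nine doublings, whereas adaptation and clearance in flasks can take some 22–35. The equivalent, about 15–24 volumes, is useful for ordering medium, but it is an extrapolation from sparse evidence.

The endpoint must therefore be chemical. Withdraw cells every three volumes, about one 1:20 passage, and determine their fatty acid methyl esters by GC/MS. Keep the vessel running until native species absent from the feed drop below the level the NMR analysis can accept. At each sampling, inoculate washed cells into medium containing inhibitor but no fatty acids, where growth reveals a failed block. Keep the cerulenin fresh, and retest it if native peaks stop shrinking. Interpret the spectra using the composition measured in the cells actually collected.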